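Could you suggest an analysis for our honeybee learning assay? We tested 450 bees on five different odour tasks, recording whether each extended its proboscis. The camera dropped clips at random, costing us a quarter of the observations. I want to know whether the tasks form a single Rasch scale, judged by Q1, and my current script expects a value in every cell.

Most people would first insert whichever response is likeliest for that bee and task. Those entries lack the scatter the model expects, and re-estimating parameters cannot restore it. With a quarter missing, Q1 may condemn a valid scale more often than not, although rates vary by design.

Instead, use software that fits only the recorded responses by marginal maximum likelihood. For your existing script, estimate bee ability θ and task difficulty δ, then randomly assign "extended" with probability 1/(1 + exp(δ − θ)), filling only bees with at least three clips. Both options greatly reduce false alarms.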